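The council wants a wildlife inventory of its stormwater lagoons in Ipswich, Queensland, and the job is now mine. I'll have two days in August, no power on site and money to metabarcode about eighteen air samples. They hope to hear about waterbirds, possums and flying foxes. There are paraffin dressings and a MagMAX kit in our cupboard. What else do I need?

I need to leave both in the cupboard. MagMAX can produce no identified wild species from either paraffin or cotton gauze, which would sink an inventory. Buying Zymo Quick-DNA would get the best out of the dressings, but I'd still expect only half the list available from larger, ring-mounted dry cotton with DNeasy Blood & Tissue. Cotton with Zymo is barely better than paraffin, so I have to replace both items.

Whether the grease upsets the chemistry or the bigger, differently held square just catches more is an open question. My shopping is the same either way, and two winter days in a Queensland urban wetland are the conditions where the difference is known.

I'll use all eighteen samples, as twelve won't exhaust the new taxa. That means sterile 7.5 × 7.5 cm cotton on steel rings, each extracted whole. For workable settings, I'll lyse for an hour and elute twice with 50 µL, waiting five minutes before the first spin. Mamm02 with human blocker and V12S-U will run separately, at 40 cycles with triplicates pooled. The cotton and Blood & Tissue order goes in today.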